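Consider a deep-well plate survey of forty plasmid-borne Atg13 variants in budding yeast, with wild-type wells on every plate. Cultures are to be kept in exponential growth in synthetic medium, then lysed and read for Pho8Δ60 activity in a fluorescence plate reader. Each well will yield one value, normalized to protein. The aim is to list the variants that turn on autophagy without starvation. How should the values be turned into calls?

Every well will be dividing right up to harvest, and under that condition an active variant can read almost like wild type. A plate reader measures the same activated enzyme as a tube assay, so it inherits the problem.

A simple model suggests a remedy. Pho8Δ60 becomes active on delivery to the vacuole. Let A be activated enzyme per unit protein, J its rate of production by autophagy, and μ the specific rate at which total protein increases. Ignoring enzyme turnover,

dA/dt = J − μA.

During steady growth, A levels off at J/μ, so a modest J could be lost in the assay background. Lower μ, and A climbs wherever J is appreciable, while wild type, with J near zero, hardly changes.

This model is a likely account and remains unproven. What is known is that hydroxyurea (HU) arrest greatly increases the signal from plasmid-borne Atg13-44A and leaves wild type at baseline. For other variants, that is a response to test for:

1. Bring variants and wild type, on the same vector and in the same medium, to log phase.
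2. Adjust to a cuvette-equivalent OD600 of 0.3 and prepare three plates.
3. In the first, add 100 µL of fresh 2 M HU to 900 µL of culture, for 200 mM.
4. Let the second grow untreated, and transfer the third to nitrogen-free medium as the positive control.
5. Monitor OD, lyse at four hours, and compare each variant with wild type on its own plate.

HU might increase J in a sensitized variant as well as lowering μ, so the equation cannot be used to recover untreated flux. Call a variant active without HU only on evidence from untreated cells.

If the wild-type wells climb in HU, the plate is confounded. Where a variant stays flat despite slower growth and a working starvation control, enter no detectable induction under these conditions. Where it climbs and wild type does not, list it as a candidate and send it on to be tested for dependence on Atg17 and independence of Atg19.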